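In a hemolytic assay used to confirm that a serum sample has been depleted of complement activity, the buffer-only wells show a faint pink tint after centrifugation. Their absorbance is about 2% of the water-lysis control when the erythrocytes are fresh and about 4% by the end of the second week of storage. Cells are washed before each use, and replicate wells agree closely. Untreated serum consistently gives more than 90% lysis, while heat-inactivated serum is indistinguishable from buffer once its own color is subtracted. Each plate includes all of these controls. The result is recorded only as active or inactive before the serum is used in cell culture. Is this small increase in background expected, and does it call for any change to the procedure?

Yes, this is expected, and it doesn't call for any change. Erythrocytes become gradually more fragile in storage, so a few more lyse during handling and incubation even after washing. A rise from 2% to 4% over two weeks is ordinary, and even that little hemoglobin can give a visible pink tint.

Your controls show that the assay is doing its job. Untreated serum gives more than 90% lysis, the replicates agree, and the heat-inactivated serum matches buffer after color correction. A shift of two percentage points cannot affect an active or inactive call with that much separation, and the buffer wells on each plate already account for it.

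Keep washing the cells before use, storing them at 2 to 8°C and comparing each sample with the controls on its own plate. I would replace the cells at their usual expiry date, or sooner if the background climbs toward 10% or the supernatant stays red after several washes. On these results, you can record the heat-inactivated serum as inactive and use it in culture.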